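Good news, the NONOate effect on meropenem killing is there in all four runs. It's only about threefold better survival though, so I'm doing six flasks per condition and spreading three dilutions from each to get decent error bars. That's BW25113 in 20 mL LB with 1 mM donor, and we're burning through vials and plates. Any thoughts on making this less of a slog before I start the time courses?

Shrink the cultures and switch to spot plating. An effect that appears in four independent runs is already convincing, and six flasks on one day mostly measure technical noise. I'd use duplicate cultures on each of three or four days, with the daily difference in log survival as your replicate.

Try 2 mL in culture tubes, split from one log-phase culture. Two tubes instead of six flasks cuts donor use thirtyfold. Vessel shape and aeration change NO exposure, so compare tubes with your flasks once before committing. If the effect shrinks, fall back to 5 mL in small flasks at your current fill ratio.

In that comparison, also try the same dose on cells grown and treated in minimal medium with 0.4% glucose. LB can blunt protection, apparently because cells retain more proton motive force under NO, and a bigger effect needs fewer replicates. The gain isn't certain with meropenem, so switch only if protection improves and the drug alone still kills well.

For counts, make tenfold dilutions in a 96-well plate with a multichannel (20 µL into 180 µL, changing tips each step), and spot 10 µL in triplicate on well-dried square plates. Tilting the plate to run the drops into tracks makes crowded spots easier to count. About 100 colonies in total per sample gives roughly 10% counting error, ample for a threefold effect. Wash any samples you plate undiluted, since meropenem carryover matters more in spots.

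Run one pilot time course to choose four or five informative times, then sample the same tubes throughout. One donor stock in ice-cold 10 mM NaOH will cover the day.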